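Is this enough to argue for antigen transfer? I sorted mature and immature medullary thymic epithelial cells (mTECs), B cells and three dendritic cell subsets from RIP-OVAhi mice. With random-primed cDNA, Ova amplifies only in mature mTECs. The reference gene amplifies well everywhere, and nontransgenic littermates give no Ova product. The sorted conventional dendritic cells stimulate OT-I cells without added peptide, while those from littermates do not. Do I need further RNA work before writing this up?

You can write it up as evidence of transfer.

Extra RNA work matters when a supposedly restricted transgene appears in the cells you think are receiving the antigen. Expect that in RIP-mOVA thymus, where ordinary qPCR picks up Ova in several antigen-presenting populations, dendritic cells among them. Antisense RNA is a possible reason, since random primers copy both strands and PCR gives the same product from either. Those positives call for separate reverse transcriptions for each strand. Neither the promoter nor a tolerance experiment can settle them.

You have surveyed your own line, however, and only mature mTECs amplify. An assay that sees both strands found neither in your dendritic cells, so there is no ambiguous signal to resolve. Strand testing would add little.

Calculate ΔCt as Ova Ct minus reference Ct, subtract the mature mTEC ΔCt, and plot 2^(−ΔΔCt). Mark the negative populations as undetected and state your detection limit. Show the OT-I assay alongside, since presentation without detectable transcript is what supports acquisition. Keep the conclusion to this line, whose ovalbumin is secreted.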